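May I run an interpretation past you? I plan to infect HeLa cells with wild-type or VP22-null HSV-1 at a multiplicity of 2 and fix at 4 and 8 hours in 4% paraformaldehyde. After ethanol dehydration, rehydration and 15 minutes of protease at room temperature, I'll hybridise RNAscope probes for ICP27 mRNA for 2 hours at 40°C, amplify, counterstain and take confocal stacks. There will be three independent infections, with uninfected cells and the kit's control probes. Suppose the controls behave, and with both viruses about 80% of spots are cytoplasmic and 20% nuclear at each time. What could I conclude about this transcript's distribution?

Let me start with what a spot represents. RNAscope needs pairs of probes bound side by side before it amplifies, so random sticking seldom produces signal, and your clean uninfected cells and negative control probe cover that well.

Those controls wouldn't reveal binding to viral DNA, which carries the same sequence, so could some spots be genomes? You have no denaturation step, and hybridisation at 40°C should leave duplex DNA largely inaccessible. Replicating HSV DNA does have some single-stranded stretches, but it is in the nucleus, so any signal from it would inflate the nuclear count and make your 80% an underestimate. Cytoplasmic genomes are mostly packaged in capsids and still double-stranded, making them poor targets. Viral DNA also increases substantially between 4 and 8 hours, so if it contributed much, I'd expect growing nuclear patches and a rising nuclear share. Your proportion stays level. DNA binding therefore can't plausibly account for the cytoplasmic majority.

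The pattern also makes biological sense. ICP27 is an immediate-early gene whose message is being exported and translated by 4 hours, and a nuclear minority is what you'd expect from newly made transcripts awaiting export. Confocal stacks let you distinguish spots inside the nucleus from those above or below it, and the three infections give you independent replicates for comparing the viruses. I'd calculate the fraction per cell, then summarise it per infection, reporting spots per cell separately because similar proportions needn't mean similar amounts.

So you could conclude that ICP27 mRNA is predominantly cytoplasmic in infected HeLa cells, at about four cytoplasmic spots for every nuclear one, at both 4 and 8 hours. Losing VP22 makes no detectable difference to that distribution, so VP22 is not required for this transcript to accumulate in the cytoplasm at these times.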